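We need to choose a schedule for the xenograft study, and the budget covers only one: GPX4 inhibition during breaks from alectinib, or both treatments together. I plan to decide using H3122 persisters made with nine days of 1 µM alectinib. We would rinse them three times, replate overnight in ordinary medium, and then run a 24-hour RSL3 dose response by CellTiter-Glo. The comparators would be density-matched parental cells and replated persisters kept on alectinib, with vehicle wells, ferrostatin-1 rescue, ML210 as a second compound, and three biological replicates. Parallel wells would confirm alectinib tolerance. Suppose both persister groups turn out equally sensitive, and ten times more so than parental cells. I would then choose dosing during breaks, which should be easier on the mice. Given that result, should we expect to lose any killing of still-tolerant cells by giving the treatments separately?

Equal sensitivity could mean that persisters stay dependent on GPX4 without alectinib, but you would also see it if both groups were still effectively on the drug. Alectinib is very lipophilic, and after nine days at 1 µM, cells may hold enough to keep ALK inhibited through three rinses and a night in fresh medium. Even if it clears promptly, the glutathione supply and membrane lipids that set the response to RSL3 may take days to recover. Your assay ends only about 40 hours after withdrawal, and much of the killing could happen in its first hours.

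Other explanations worry me less. CellTiter-Glo measures ATP, which can fall without death, but vehicle normalisation and ferrostatin rescue would tie the loss to lipid peroxidation. ML210 makes an off-target effect of RSL3 unlikely, and density matching deals with the greater vulnerability of sparse cells. I would believe the tenfold difference.

The tolerance wells don't settle the scheduling question, however. Cells that have yet to resume ALK signalling would be expected to look tolerant when you add alectinib back. Nor must tolerance and GPX4 dependence fade together. If continuing ALK inhibition is what weakens antioxidant defences, a cell several days into a break could regain those defences while keeping the changes that let it survive alectinib. That is the cell you would miss with separate dosing, and an overnight washout may never produce it.

So you could lose killing, and this result would not tell you how much. I am confident of that gap, though unsure whether the loss would be large. The result would support GPX4 inhibition immediately after withdrawal, when a mouse would still be carrying alectinib and some of the hoped-for tolerability benefit might be absent.

Before committing the xenograft budget, I would run the same comparison with the washout extended to the length of your intended break, retesting tolerance at that point. Confirm by blot that phospho-ALK has recovered when RSL3 goes on, and match densities again, since released cells may regrow. Choose breaks if those cells remain both tolerant and as sensitive as the ones kept on alectinib. Otherwise, give the treatments together.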